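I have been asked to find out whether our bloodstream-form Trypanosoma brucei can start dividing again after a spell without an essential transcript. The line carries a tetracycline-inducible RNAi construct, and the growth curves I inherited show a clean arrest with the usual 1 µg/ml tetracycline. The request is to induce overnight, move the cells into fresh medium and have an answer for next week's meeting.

A rushed experiment could call a reversible arrest permanent. The usual dose may be hundreds of times what arrest requires, so whatever survives my wash could keep the knockdown going. That failure isn't proven, but I can guard against it.

I'll use doxycycline, starting around 300 pg/ml. Its potency sounds wrong for washout, yet so little can be removed well enough for recovery. Tetracycline needs roughly 2 ng/ml and is reportedly less consistent. These figures rest on one VSG line, so I must titrate ours.

In medium with tetracycline-free serum, I'll run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside routine induction. I want the lowest dose that matches full arrest in every repeat.

Then I'll induce 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml and resuspend with selection drugs only. I'll follow counts and mRNA for at least three days, allowing for a lag. Reinducing with 1 µg/ml tetracycline will test for escape, and dilution plating at washout, against washed uninduced cells, will show what fraction recovers.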